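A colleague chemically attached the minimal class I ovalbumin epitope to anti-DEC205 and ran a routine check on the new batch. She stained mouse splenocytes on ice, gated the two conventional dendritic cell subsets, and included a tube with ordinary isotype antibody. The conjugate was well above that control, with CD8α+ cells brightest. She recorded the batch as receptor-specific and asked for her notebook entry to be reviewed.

The conjugate carries a minimal epitope, and her control does not. Such a peptide can itself bind dendritic cells on ice, staining receptor-negative cells and leaving signal after receptor blockade. She should stain with an equally loaded isotype conjugate too, and pretreat cells for 15 minutes with 15 µM free peptide, 100 µg/ml unlabelled anti-DEC205, or both. If free peptide lowers staining, she should consider a longer peptide or genetic antigen fusion. Evidence is limited to this one epitope. Any oligonucleotide attached later can also bind and needs its own competitor.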